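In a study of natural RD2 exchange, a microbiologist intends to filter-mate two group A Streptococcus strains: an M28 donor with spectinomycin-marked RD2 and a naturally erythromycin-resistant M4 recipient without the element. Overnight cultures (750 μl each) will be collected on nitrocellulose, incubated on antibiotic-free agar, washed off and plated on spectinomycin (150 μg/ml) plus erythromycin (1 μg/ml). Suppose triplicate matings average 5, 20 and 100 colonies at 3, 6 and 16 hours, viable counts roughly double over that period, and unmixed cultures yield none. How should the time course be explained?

Let's start with what is on the filter. We have 1.5 ml of overnight culture, very roughly a billion cells, already crowded enough that a single doubling is plausible. Against that twofold growth, we have a twentyfold rise in resistant colonies, or about tenfold per viable cell.

Could early transconjugants simply have multiplied? Going from 5 to 100 takes a little over four doublings while their neighbours manage one. There is no antibiotic on the mating agar to give them that advantage, and no obvious reason for RD2 to do so. Growth alone takes us to about 10 colonies. Heavy death and replacement could conceal extra divisions, but it would still have to favour transconjugants strongly to raise their share tenfold.

Next we ask whether the colonies are really RD2 recipients. Spontaneous mutants should also arise in comparably handled unmixed cultures, and those give none, so mutation is an unlikely source of 100 colonies. Those controls cannot exclude erythromycin resistance moving into the donor, and streptococcal macrolide genes often sit on mobile elements. However, that route would have to rival RD2 transfer to change our reading, and nothing here shows that this determinant moves, whereas RD2 carries conjugation genes. Checking that a sample of colonies is emm4 and RD2-positive settles the direction.

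Now we put the rates side by side. We gain roughly 2 colonies per hour initially, then 5, then 8. A short lag while stationary cells recover, followed by modest growth, fits that pattern. With so few events, recipients are nowhere near running out.

We should explain the time course mainly as continued, low-frequency RD2 transfer during longer contact, with multiplication contributing about twofold. We would report transconjugants per donor or recipient at each time, showing a roughly tenfold rise between 3 and 16 hours.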